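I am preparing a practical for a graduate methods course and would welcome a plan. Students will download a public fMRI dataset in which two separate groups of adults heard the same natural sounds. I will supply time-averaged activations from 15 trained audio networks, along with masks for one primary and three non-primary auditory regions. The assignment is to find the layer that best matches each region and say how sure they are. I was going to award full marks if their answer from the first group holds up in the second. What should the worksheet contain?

Your marking scheme would reward overconfidence. With this kind of data, group-mean layer assignments, taken across networks and regions, carry over closely to new listeners whether students use regression or representational similarity analysis (RSA). But a student using one will agree only weakly with a classmate using the other. Both would earn full marks for different maps, because replication checks sampling noise while leaving the method fixed. Have everyone do both analyses, in five exercises.

1. Build the regression map for each participant. Fit cross-validated ridge models predicting each voxel from each layer, keep the layer that explains the most noise-corrected variance, and record the median over the region's voxels.
2. Build the RSA map for each participant. Z-score the units and voxels, and fill a matrix with one minus the Pearson correlation between the patterns for each two sounds. Keep the layer whose pairwise values have the strongest positive Spearman correlation with the region's.
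3. Rescale layer positions to run from 0 to 1, and average within each group. This gives four lists of 60 network-region depths, one for each combination of group and metric.
4. Plot and correlate group one against group two for regression, then for RSA, and then plot and correlate regression against RSA. Give this exercise the most marks. Students should recognise that agreement far below both reliabilities shows dependence on the method, which a larger dataset would not cure.
5. Compare regions' depths, paired within network, separately for each metric. Among trained networks that predict better than a standard spectrotemporal filter model, they should expect non-primary regions to come out deeper than primary cortex both ways.

Someone will ask which map is correct, and you should explain that this comparison does not decide that. Reserve full marks for answers that state the ordering supported by both analyses and name the metric beside every exact layer.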